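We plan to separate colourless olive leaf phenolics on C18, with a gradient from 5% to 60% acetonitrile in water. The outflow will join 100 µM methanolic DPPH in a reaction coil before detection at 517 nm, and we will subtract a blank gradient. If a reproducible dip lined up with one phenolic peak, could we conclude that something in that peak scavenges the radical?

Baseline drift is the usual objection, but your blank subtraction covers it.

A fragile reagent used alongside a separation raises another possibility, that the procedure itself changes the molecule. Heating amino esters with base to couple them can likewise scramble their stereochemistry, probably by removing protons reversibly. Injected DPPH is reduced during water-rich gradients, sometimes completely at 1 mM, so premixed assays need a concentration above which the ratio of radical to reduced form stays level, roughly 2.5 mM.

That loss requires the radical to travel through the separation, and yours joins afterwards. Keep 100 µM, allow for the coil's delay when aligning the traces, and read the dip as scavenging by material in that peak.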